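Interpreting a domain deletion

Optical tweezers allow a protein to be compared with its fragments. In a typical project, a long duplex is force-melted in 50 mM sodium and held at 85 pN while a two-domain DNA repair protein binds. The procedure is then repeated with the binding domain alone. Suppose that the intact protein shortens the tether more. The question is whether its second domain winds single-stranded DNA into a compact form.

An extra domain could equally well catch the slack complementary strand, which melting seldom removes entirely. Two coupled strands divide the tension and stretch less than one, so the deletion alone cannot establish winding.

Begin by predicting this elastic effect. Fit protein-free single-stranded DNA to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S), expecting L near 0.565 nm/nt, p near 0.72 nm and S near 800 pN when kT = 4.11 pN·nm. Full coupling removes x(85) − x(42.5), roughly 0.05 nm/nt. Any shortening up to that size could occur without compaction.

Then test both proteins on a tether anchored through one strand, with the other removed by exonuclease. Verify its bare elasticity, retain the original buffer and force, and use binding and washout rates to exclude low occupancy. If the intact protein loses its advantage, that advantage needed two strands, which is indirect evidence of bridging. A difference that persists at equal occupancy supports a conformational effect. Follow it down to about 10 pN, since high tension can hide winding.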